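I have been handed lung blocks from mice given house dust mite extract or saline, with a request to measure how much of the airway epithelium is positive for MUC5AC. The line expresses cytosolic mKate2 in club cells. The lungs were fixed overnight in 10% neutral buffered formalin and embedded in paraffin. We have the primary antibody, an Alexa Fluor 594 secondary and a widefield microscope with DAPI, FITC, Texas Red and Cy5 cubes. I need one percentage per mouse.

My first instinct is that processing has destroyed the reporter and left the red channel free. I can't rely on that. mKate2 can stay fluorescent through formalin, paraffin and dewaxing, with no antibody or retrieval needed to see it. Its excitation and emission peaks are near 588 and 633 nm, against 590 and 617 nm for Alexa Fluor 594, so my Texas Red cube would collect both.

I would be measuring MUC5AC area plus reporter area above threshold, minus their overlap. Club cells are abundant, so the answer could be several times too high. I will work in this order.

1. I will dewax and rehydrate a spare section, mount it with DAPI alone and image every channel I might use.
2. I will do the same with identically processed reporter-negative lungs, matching allergen treatment, exposure and display settings. Inflammation can change autofluorescence, but filled club cell bodies seen only in the reporter line would indicate mKate2.
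3. I will detect MUC5AC with Alexa Fluor 647, excited near 640 nm, after checking the reporter-only slide for bleed-through. Changing the dye matters most. Alexa Fluor 488 is my fallback if green background is manageable.
4. I will check antibody specificity on reporter-negative lung and set a threshold from the controls, confirming that the reporter-only slide gives almost no positive area.
5. I will divide positive epithelial area by total epithelial area for each mouse and multiply by 100.

If anyone has already stained slides with the 594 secondary, I will recut. A higher threshold won't separate equally bright signals, and masking club cells would discard mucin too.

The evidence for survival in airway is qualitative, and the interference is inferred from spectra. Long fixation or heat retrieval might dim the reporter, but I will count red as occupied until my own controls show otherwise.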